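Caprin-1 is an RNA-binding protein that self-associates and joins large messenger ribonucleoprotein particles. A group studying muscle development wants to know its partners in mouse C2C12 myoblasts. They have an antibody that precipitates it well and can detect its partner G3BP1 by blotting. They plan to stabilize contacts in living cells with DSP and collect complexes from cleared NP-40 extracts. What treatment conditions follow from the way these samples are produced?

Most people would begin with 1 mM DSP and halve it once or twice if recovery were poor. Consider, however, what reaches the antibody. A complex must both hold together and survive the clearing spin. Where each bait has many neighbors, extra links can probably join whole particles into networks that sediment. For an FMRP fragment, staying soluble can take roughly 100-fold less DSP than usual. Caprin-1 may behave similarly, but that is untested.

If S is soluble signal and P is pellet signal from equal cell equivalents, the available fraction is S/(S + P), or 1/(1 + P/S). Any rise in P/S therefore means lost material. The dose to choose is the highest before P/S clearly exceeds its untreated value for either Caprin-1 or G3BP1.

A 100-fold drop takes nearly seven halvings, so begin directly around 10 µM. Apply 0, 0.5, 1, 5, 10, 25, 50 and 100 µM for 30 minutes at room temperature, quench with Tris, and measure both fractions on reducing blots. Since P/S cannot demonstrate useful crosslinking, also compare G3BP1 recovery against an untreated immunoprecipitation.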